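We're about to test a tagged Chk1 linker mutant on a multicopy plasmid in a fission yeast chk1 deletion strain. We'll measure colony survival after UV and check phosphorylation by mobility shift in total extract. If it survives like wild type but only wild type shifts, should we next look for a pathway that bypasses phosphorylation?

That search would hang on one negative, from an assay whose adequacy you know only for the normal protein. When conditions are set by a vigorous responder, a feeble one can be indistinguishable from background. Neuroscientists meet this when a dose of label-activating vector that serves the hippocampus leaves infected Purkinje cells unlit, probably because they need more of it.

They add vector, but you need to see a scarcer product. Extra gene copies reduce the share of Chk1 in the slow band, and your mutation could hide what remains. Weak phosphorylation can accompany full survival, so there may be no bypass to find.

Neither the missing shift nor the survival settles whether your mutant is phosphorylated. Pull it down through the tag from about 10 mg of extract, before and after UV, and probe equal portions for phospho-S345 and the tag. Use both the enrichment and the phospho-antibody, as neither is known to suffice alone. A reproducible induced band is positive, however faint. Believe its absence only with recovery comparable to a responding wild type and no phospho-signal from S345A or empty vector.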